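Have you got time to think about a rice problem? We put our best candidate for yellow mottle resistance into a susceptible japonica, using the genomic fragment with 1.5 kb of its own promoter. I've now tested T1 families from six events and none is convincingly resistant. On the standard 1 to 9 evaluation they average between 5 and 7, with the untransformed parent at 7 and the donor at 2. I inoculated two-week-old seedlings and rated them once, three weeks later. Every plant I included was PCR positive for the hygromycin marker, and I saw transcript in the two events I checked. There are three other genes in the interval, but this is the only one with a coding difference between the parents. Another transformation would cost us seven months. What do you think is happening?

My best bet is that the resistance is recessive, so the japonica's own susceptible allele masks your transgene. That is how rymv1 and rymv2 behave, and adding a resistant copy would fail even with the right gene. Check your mapping heterozygotes or inoculate F1 plants. If they are susceptible, the proper test is to put the susceptible allele into the donor, or edit the japonica copy. Better still, cross your existing events to a knockout of that gene, if a viable one is available.

If resistance is dominant, I'd next suspect weak expression or dosage. Hygromycin PCR doesn't establish an intact insert, and about two thirds of positive T1 plants will be hemizygous, so a mean of 5 could hide resistant homozygotes. Look at individual scores, compare transcript levels with the donor in all six events, and sequence the cDNA. Then retest about 20 homozygous T2 plants from the best events against null siblings, scoring weekly, with ELISA at two weeks.

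In that retest, score mottling, yellowing and stunting separately. One gene may give only part of the donor's protection, and a persistent symptom could keep the overall rating high. Reproducibly less virus and one milder symptom in independent events would count as partial resistance.

If well-expressing homozygotes still match the nulls in virus level and each symptom, reconsider the interval. Another gene could differ in expression, or the donor could carry one missing from the reference, so compare expression and sequence the donor interval. Knocking out candidates in the donor is then the fallback for a dominant gene.

I wouldn't start another transformation until you've checked dominance.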